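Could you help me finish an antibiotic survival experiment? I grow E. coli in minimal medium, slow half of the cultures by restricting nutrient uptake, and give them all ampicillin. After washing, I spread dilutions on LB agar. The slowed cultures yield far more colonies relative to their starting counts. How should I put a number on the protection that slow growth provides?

Colonies arise only from survivors that also withstand plating. Wall-damaged cells can die on rich agar, so fast cultures may be undercounted some fiftyfold while slow ones are barely affected, inflating protection. Evidence is limited, so test your strain.

Count by most probable number. Make at least three tenfold dilution series of washed cells in their own treatment medium, without drug, reaching sterile wells. When no more wells turn turbid, consult an MPN table and divide by pretreatment MPN. Compare those fractions, trusting plates only in conditions where parallel counts agree.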